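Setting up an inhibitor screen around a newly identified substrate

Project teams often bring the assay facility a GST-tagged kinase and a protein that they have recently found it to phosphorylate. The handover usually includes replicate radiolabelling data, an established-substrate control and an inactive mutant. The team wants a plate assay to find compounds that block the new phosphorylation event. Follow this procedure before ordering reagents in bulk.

The most consequential decision is whether the kinase performs this reaction without GST. A fusion preparation can have broader specificity than the kinase, and a screen built on that extra activity may run beautifully. The positive control proves only that the enzyme is active, the inactive mutant loses genuine and tag-enabled activity alike, and other GST-based reports may share the problem. The evidence comes from a single kinase, so check each enzyme unless comparable untagged data exist.

1. Divide one batch. Cleave one portion, remove free GST and protease, and mock-treat the other. Using one batch excludes differences between purifications.
2. Inspect both on a stained gel, since residual fusion or degradation would confuse the comparison.
3. Obtain a His- or FLAG-tagged version, ideally also one from another host. This provides a test that does not rely on cleavage.
4. Titrate each form to find its linear range, because saturation hides differences.
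5. Assay every form on both substrates together, matching molarities, reaction times and exposures. Include the inactive mutant to check that labelling requires the kinase's activity.
6. Subtract background and divide the new substrate's signal by the established substrate's signal. A general loss of activity lowers both, whereas changed specificity shifts the ratio.
7. Titrate any kinase already known to modify the site, and test the substrate's native form. These show whether the reaction is comparatively feeble or confined to the isolated protein.
8. Proceed to plates if the ratios agree and the mutant is inactive. If cleavage eliminates only the new signal, pause the screen and report dependence on the tagged preparation. If both signals vanish, suspect damage and repeat the purification.
9. Record the detection method and substrate form, because another assay might reveal weak activity. Tell the team that none of these results establishes the event in cells.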